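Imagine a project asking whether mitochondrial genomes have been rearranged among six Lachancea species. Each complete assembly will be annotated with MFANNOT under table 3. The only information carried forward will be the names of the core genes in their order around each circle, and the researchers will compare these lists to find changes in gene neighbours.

Question 1: When can this annotation setting mislead?

In budding yeasts, it can yield AUA starts and misplaced 5′ ends. Work needing exact boundaries or proteins calls for checking table 3 and table 4 starts against curated homologs.

Question 2: Would a shifted start alter this project's data?

No. Only gene order is retained, and a gene that begins earlier or later still lies between the same neighbours.

Question 3: How should the researchers proceed?

They should run table 3 as planned and compare the circular gene orders directly.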